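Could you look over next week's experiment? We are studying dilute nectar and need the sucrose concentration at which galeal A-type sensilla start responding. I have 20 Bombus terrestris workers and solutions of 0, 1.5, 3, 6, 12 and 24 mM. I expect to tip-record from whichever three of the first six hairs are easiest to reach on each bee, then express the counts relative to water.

A quick baseline correction could put your threshold too high. Choosing by convenience will bring in hairs 4–6, whose stronger water firing cannot be told apart from the main sugar neuron's spikes. Solutes dampen that firing, so subtraction removes too much, and adding position to the model won't rescue it.

Instead, mount all 20 bees to expose hairs 1–3, nearest the tip, and compare sucrose with water on those alone. Beforehand, touch all six with water in a few spare workers, because the evidence on which hairs are quietest is still slim.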